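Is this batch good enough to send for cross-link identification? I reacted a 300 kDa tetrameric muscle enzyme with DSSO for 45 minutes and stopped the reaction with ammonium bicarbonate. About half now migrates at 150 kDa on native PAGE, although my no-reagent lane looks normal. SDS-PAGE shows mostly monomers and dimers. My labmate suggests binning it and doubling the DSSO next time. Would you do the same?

Try gel filtration before you bin it. Native PAGE can pull apart a DSSO-modified tetramer that is still assembled in your tube, though how often is unknown. Load similar concentrations of reacted and unreacted enzyme in physiological buffer, on a column that separates dimers, tetramers and octamers. If they elute alike, digest the reacted peak regardless of the gel. If other species appear, salvage the cleanly separated tetramer, and start over only if there isn't enough. Doubling DSSO may achieve nothing, since a narrow or lysine-free interface can stay unbridged in a perfectly good reaction.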